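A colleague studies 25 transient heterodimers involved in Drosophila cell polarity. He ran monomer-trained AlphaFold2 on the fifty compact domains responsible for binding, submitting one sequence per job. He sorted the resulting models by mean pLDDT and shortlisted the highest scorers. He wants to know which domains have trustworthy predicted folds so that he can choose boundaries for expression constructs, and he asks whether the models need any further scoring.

Keep the pLDDT ranking and go on to construct design. Extra scoring is worthwhile when monomer-trained AlphaFold2 has placed two chains in one model and the question is whether they are correctly docked. Well-folded chains can then sit in a wrong pose, and interface energy after constrained relaxation tends to discriminate better than confidence does. Reports on that advantage are mixed, so he should check it against solved complexes if he later models the pairs.

Here, each job contained one sequence. The models have no docking pose and no energy between chains to calculate. His question concerns the local accuracy of a single chain, which is what pLDDT was trained to estimate. The ordinary procedure applies.

1. He should take the model with the highest mean pLDDT for each domain. Values above 90 indicate very high confidence, and values from 70 to 90 generally indicate a reliable backbone.
2. He should plot pLDDT along each sequence, including those that missed the shortlist. A flexible tail can pull down the average of a well-predicted core. Stretches below 50 should not be read as structure.
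3. He should inspect the PAE plot to confirm that the core forms one block of low predicted error, and superimpose the alternative models to see that they agree.
4. He should place construct ends a few residues beyond the confident core, without cutting through a helix or strand. Conserved segments and known binding motifs should stay in even when their confidence is low, since some become ordered only beside a partner.
5. He should try two or three boundary choices in small-scale expression and examine the soluble products by size-exclusion chromatography, because a confident fold does not guarantee a well-behaved protein.

His shortlist is a sound starting point for this work.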